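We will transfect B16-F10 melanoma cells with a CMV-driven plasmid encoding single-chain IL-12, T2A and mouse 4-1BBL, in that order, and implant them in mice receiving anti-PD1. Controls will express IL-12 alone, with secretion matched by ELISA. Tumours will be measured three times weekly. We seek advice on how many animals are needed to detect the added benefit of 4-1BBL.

Unequal cytokine dosing would be the usual objection, but matching secretion answers it. My concern is that the calculation assumes delivery of two proteins that share a reading frame yet enter the secretory pathway differently.

In such constructs, one product can arrive normally while its neighbour fails. Why is unknown, though a leading signal peptide may commit the ribosome to the membrane's translocation channel and disturb insertion of a following protein whose N-terminus must stay cytosolic.

Here IL-12 leads, and 4-1BBL, a type II membrane protein, follows. This arrangement can nearly abolish surface ligand while the ELISA looks healthy. Both arms would effectively receive IL-12 alone, and at any sample size you could wrongly conclude that costimulation adds nothing.

Please rebuild with the membrane protein first before settling animal numbers. Use full-length 4-1BBL without its stop codon, then T2A, then IL-12 with its p40 signal peptide. The remnant left on the ligand may cost some potency, but that matters far less than losing display. At about 48 hours, confirm ligand by flow cytometry on intact cells and cytokine by ELISA. Then rematch secretion between the arms, and base the power calculation on a pilot with the ligand-first plasmid.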